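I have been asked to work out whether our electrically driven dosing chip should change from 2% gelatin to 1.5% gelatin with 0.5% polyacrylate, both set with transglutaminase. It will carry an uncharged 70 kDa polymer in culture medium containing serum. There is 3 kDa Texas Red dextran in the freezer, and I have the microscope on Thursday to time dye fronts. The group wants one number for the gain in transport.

A quick number from the freezer stock could make the gain look about a third of what it is for large molecules. Relative to that small dextran, I should expect a 70 kDa one to go half as fast in gelatin and half again as fast in the blend. Those shifts compound when I divide one gel by the other.

So I need 70 kDa dextran as my best stand-in for the polymer. Not every lab gets the same pattern, so I will run the 3 kDa stock beside it to see what our gels do, with both at 100 µM and checked for leftover charge.

I also need our actual medium, because mobility in gelatin with serum-containing medium is only a little over half that in saline.

I will cast at least three channels per gel for each dye. Current times measured resistance, divided by length, gives me the field. Then I will time each front for equal powered and unpowered periods and divide the velocity difference by that field.

I will record both ratios, and give the group the 70 kDa figure with its size attached.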